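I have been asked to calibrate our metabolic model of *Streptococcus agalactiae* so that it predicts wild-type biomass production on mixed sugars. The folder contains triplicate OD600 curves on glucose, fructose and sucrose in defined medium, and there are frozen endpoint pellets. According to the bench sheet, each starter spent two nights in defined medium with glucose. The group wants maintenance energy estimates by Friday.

My estimates will inherit any error in the growth rates, so I first need to know what was growing. Those two nights bother me. That is long enough for defined medium to enrich mutants of the fatty acid repressor FabT. If they inflated the rates, I would be tuning wild-type energy costs to fit another genotype.

I will amplify *fabT* directly from the pellets, since a single colony could miss a mixture. At any double peak, mutant height divided by the sum of both heights gives me a rough mutant fraction. Clean reads would still allow variants under about 15–20% each.

If mutants appear, I need new curves. I will grow three colonies in Todd Hewitt, subculture there to OD600 0.4, save reference pellets, wash twice in sugar-free defined medium, and start at 0.05. I will fit the log-linear stretch after one or two doublings and sequence both inocula and endpoints.

This selection is documented for just one background and recipe, and its effect on sugar comparisons is unknown, so I cannot apply a correction factor. Friday's numbers stay provisional until I see the traces.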